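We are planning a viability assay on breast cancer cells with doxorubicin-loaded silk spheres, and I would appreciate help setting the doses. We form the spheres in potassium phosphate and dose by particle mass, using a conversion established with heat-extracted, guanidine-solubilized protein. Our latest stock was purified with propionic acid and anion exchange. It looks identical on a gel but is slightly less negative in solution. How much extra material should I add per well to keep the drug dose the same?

What stands out is that your latest stock never passed through guanidine. Such silk can assemble into spheres about twice as negative as your old ones, despite its weaker charge in solution, and carry over one and a half times the drug. Adding material could push an already high dose higher. The evidence is narrow, so rebuild your conversion from the particles themselves.

First, compare old and new stocks by circular dichroism, both at about 1 mg/ml, since dilution adds disorder. Additional beta-sheet in the new one would hint at different packing, and spectra of finished spheres may miss it.

Second, prepare both sets together, with one volume of silk per ten of 2 M potassium phosphate at pH 8. You can reduce diameter by lowering the silk concentration, but don't count on that to match the charges.

Third, suspend the spheres in 10 mM NaCl for zeta measurements and send some for electron microscopy. Greater negativity and porosity would suggest a heavier payload.

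Fourth, and most important, incubate 1 mg of each overnight in 1 ml of 25 µg/ml aqueous doxorubicin. Subtract the supernatant concentration from the starting one, multiply by volume and divide by sphere mass. Include rhodamine B separately as a net-neutral control, where equal uptake would point to charge as the source of any doxorubicin gain. Sphere mass per well is then the intended drug mass divided by the loading of the batch you actually use.

Fifth, decide whether you can accept larger, porous particles. If so, keep the stock unchanged. Otherwise, precipitate it with 20% ammonium sulfate, take it up in 6 M guanidine thiocyanate and dialyze into 10 mM Tris at pH 7.5. Expect smaller, smooth spheres, but redo charge and loading because your old conversion may still be wrong.

Finally, measure release in your medium. Equal payloads need not give equal exposure.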